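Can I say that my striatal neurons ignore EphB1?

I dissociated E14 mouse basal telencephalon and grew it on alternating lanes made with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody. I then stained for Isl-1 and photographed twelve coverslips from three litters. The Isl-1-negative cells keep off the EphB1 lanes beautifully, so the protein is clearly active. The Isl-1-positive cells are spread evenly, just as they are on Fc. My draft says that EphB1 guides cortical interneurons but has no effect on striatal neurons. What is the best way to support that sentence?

Pictures like yours can arise in two ways. The striatal cells may be insensitive, or the lanes may carry enough protein to deflect an interneuron but too little to halt a striatal neuron. In the second case, cells detect the cue, keep moving, and end up evenly spread. EphB1 can act as a stop signal for these neurons, so try fivefold more before keeping that sentence.

1. Precluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG as your main condition. Repeat your 10 plus 30 µg/mL condition beside it. The antibody does not have to rise fivefold.
2. Give each dose an Fc-only control with equal molarity and equal antibody.
3. Coat for 30 minutes at 37°C, add laminin and poly-L-lysine, seed roughly 750 cells/mm², and fix two days later.
4. Tally Isl-1-positive and Isl-1-negative somata separately, since opposite responses can cancel. Divide by lane area to get densities, and compute D_on/(D_on + D_off).
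5. Work at the dose that reveals both responses while Fc stays near the neutral value of 0.5. Expect interneurons below 0.5 at either dose, with striatal cells likely to exceed it only at the higher one.

If the striatal cells stay uniform, compare Src phosphorylated at tyrosine 418 in those on and off the lanes. A difference suggests detection and is a reason to try more protein.

If they accumulate, film them, because attraction or adhesion could produce the same fixed image as arrest. You can also ask whether a Src activator at 5 µM removes the accumulation. Do not rely on the inhibitor PP2 alone, as it can make both populations favour the lanes.

The evidence behind these amounts is thin, and the two recipes also differ in antibody ratio. Test intermediate doses with your own lot and glass if you need the threshold.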